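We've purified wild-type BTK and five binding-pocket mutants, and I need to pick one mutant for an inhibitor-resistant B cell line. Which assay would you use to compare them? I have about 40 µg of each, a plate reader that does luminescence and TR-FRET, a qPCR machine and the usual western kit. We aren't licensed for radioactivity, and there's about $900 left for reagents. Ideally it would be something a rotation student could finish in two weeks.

I'd use a TR-FRET peptide phosphorylation assay. It measures both things you need, resistance and retained activity on a separate substrate, which pocket mutants can lose while still autophosphorylating. It also ignores ADP from contaminating ATPases. A 1,000-assay tyrosine kinase kit, peptide and white low-volume 384-well plates may just fit your budget, so get a quote first.

Start with the kit's reaction volume and peptide concentration in 40 mM Tris pH 7.5, 20 mM magnesium chloride, 0.1 mg/mL BSA and 50 µM DTT, for 60 minutes at room temperature. Stop with enough EDTA to chelate the magnesium, and include no-enzyme blanks and phosphopeptide standards.

In week one, titrate each enzyme from about 0.5 to 50 ng per well, going lower if the signal saturates, confirm linearity below roughly 10% conversion, and estimate ATP Km. In week two, run ten-point, threefold inhibitor curves in duplicate on two days, at 50 µM ATP and 1% DMSO. Then retest wild type and the best two at 1 mM ATP, which better predicts behaviour in cells. That takes around 700 wells and only a few micrograms of each protein.

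Pick the mutant with activity and Km closest to wild type among those shifted at least tenfold, because the biggest shift may belong to a crippled enzyme. Cells with weakened BTK might lean on another kinase, masking resistance if your inhibitor hits that too. Run all six on a Coomassie gel first so that purity differences don't masquerade as activity differences. If the inhibitor is covalent, like ibrutinib, fix the preincubation at 30 minutes because IC50 depends on time. In that case C481S is the favourite, if you have it.

ADP-Glo also works for the inhibitor curves, using 5 µL reactions with 0.2 mg/mL poly(Glu,Tyr) 4:1, ADP standards and the kit's ultrapure ATP to limit background. It counts all ATP turnover, so add no-substrate wells and confirm substrate phosphorylation directly. Thermal shift on the qPCR machine is a cheap binding check, but it eats protein and says nothing about activity. If the kits prove too expensive, a phosphotyrosine western of kinase reactions, scoring a protein substrate's band, will give a rough ranking.

Before making the line, transiently express the winner beside wild type and check that PLCγ2 phosphorylation is comparable without drug and persists in it. BTK pY223 alone only reports autophosphorylation.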